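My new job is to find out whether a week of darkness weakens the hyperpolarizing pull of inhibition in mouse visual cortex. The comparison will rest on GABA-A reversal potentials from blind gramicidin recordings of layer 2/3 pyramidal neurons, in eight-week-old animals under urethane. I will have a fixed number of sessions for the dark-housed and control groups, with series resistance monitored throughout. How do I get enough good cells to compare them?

The comparison depends on usable cells per session, so I need to decide now when to give up on a pipette. I could allow the 30–60 minutes customary in slices, but that would probably cost an extra 20–50 minutes for every failure. In these neurons in vivo, with the mix below, patches that succeed drop about twentyfold in series resistance, to around 50 MΩ, within 10 minutes.

I'll make the mix immediately before recording. The internal is 141 mM KCl, 9 mM NaCl and 10 mM HEPES, brought to 37 °C. Gramicidin A goes in at 80 μg/mL from a 4 mg/mL stock in DMSO. After 40 seconds of vortexing and 20 seconds of sonication, I back-fill the pipette.

The clock starts with the gigaseal. Stable resistance below 100 MΩ means I record. Anything still above that at 10 minutes means a new pipette. A patch that has crossed the line but is still falling gets time to settle. Both groups get the same rule.

Rupture matters here because it could masquerade as weakened inhibition. I expect about −80 mV in intact controls, and I'll reject any cell whose reversal potential shifts abruptly toward 0 mV and stays there. Fast perforation alone is no reason for rejection.

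The cutoff rests on practical experience from one setup. Whether slow patches are truly hopeless or merely dropped or lost too soon is unsettled. So I'll note the outcome of each attempt in both groups, and remix if most seals don't perforate. With a working mix and spare approved time, I'll watch about ten slow patches for as long as an hour, scoring losses and ruptures as failures. Only a big advantage would show. Unless that patience gives more usable cells per hour than fresh attempts do, I'll keep restarting at 10 minutes.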